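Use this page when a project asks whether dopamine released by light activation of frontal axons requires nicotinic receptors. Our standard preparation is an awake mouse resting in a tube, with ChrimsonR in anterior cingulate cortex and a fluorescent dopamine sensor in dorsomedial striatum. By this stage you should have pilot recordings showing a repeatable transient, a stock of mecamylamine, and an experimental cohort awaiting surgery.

1. **Implant an optofluid cannula.** This choice matters most, because its fiber and drug channel let you block receptors where you stimulate and record. Intraperitoneal mecamylamine can miss this response even at 10 mg/kg, a dose that removes much of the dopamine response to visual stimuli. Higher doses are limited by peripheral effects, and gentler stimulation cannot be relied on to help.

2. **Make fresh drug at 2 µg/µL in sterile saline.** Filter it to prevent clogs, and use a 10 µL gas-tight syringe on a pump for steady flow.

3. **Collect a baseline of about 7.5 minutes.** Every 30 seconds, give one, three or ten pulses (10 ms, 625 nm, 5.5 mW, trains at 20 Hz). This provides a reference for each level of drive.

4. **Deliver 1.2 µg, then repeat the recording.** This takes 10 minutes at 0.06 µL/min. Slow delivery limits tissue disturbance.

5. **Schedule a matching saline day for every mouse.** Counterbalance the order. Fluid and rundown can both shrink signals without any drug.

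6. **Find the peak in the two seconds after stimulation.** Pool both recordings when computing a mean and standard deviation for z-scores, so that they stay on one scale.

7. **Report 100 × post-infusion peak / baseline peak.** Pair drug and saline values by mouse at each pulse number. Expect a bit less than half to remain. Incomplete block, midbrain collaterals or muscarinic signaling could each explain that remainder.

8. **Verify that evoked acetylcholine or interneuron calcium signals survive.** The solution is near 10 mM and could block NMDA receptors, and its local selectivity has not been established.

9. **Confine your claim to this response and site.** Experience covers only one concentration and region, so confirm the settings in your first animals. Spontaneous and reward-driven dopamine elsewhere in striatum can persist under local nicotinic block.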